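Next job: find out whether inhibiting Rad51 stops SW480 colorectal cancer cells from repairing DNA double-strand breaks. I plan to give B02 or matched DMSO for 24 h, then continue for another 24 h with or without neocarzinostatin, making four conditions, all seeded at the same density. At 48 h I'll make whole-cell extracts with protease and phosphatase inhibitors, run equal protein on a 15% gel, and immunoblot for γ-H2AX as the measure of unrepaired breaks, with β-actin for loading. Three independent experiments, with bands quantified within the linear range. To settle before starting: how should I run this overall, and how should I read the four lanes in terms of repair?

Let's follow one SW480 cell through the two days. For the first 24 hours it tries to replicate with Rad51 inhibited. Stalled forks are poorly rescued, so it may already carry γ-H2AX, and it may cycle more slowly. The B02-only lane shows us that background, but a shifted cell cycle could also change its response to the next insult.

Then neocarzinostatin arrives. Its active chromophore is short-lived in warm medium, so our cell gets a burst of breaks followed by almost a day of recovery. End joining seals most of them within hours, without Rad51. What we hope to see at harvest is the minority that needed recombination. That is a sensible time to look, but we haven't measured the starting signal, so we can't say what fraction disappeared.

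By then, our cell may also have begun to die. Apoptotic DNA fragmentation produces intense γ-H2AX, so a small dying fraction could outweigh a few residual foci in every survivor. After 48 hours of B02 plus a DNA-breaking drug, that is quite plausible, particularly in the very lane we care about. Actin won't reveal it.

So we keep the four conditions, give freshly diluted neocarzinostatin as a defined pulse with B02 maintained, and harvest at about 1, 6 and 24 hours. We collect floating cells too, probe total H2AX and cleaved PARP, check DNA content, and confirm that our B02 dose suppresses Rad51 foci. At 24 hours we expect DMSO to be lowest, each single treatment somewhat higher, and the combination highest. Those four lanes alone show extra damage signalling, which could reflect either failed repair or death. We can conclude that repair is impaired if, after subtracting each matching no-neocarzinostatin background, the early peaks are similar but the signal falls more slowly with B02, before apoptosis appears. We should expect a partial delay, since end joining continues.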